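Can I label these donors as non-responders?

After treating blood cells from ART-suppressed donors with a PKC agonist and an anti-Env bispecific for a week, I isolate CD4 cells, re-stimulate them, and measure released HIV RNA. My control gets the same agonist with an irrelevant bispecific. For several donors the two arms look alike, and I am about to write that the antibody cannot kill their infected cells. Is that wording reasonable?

Best answer: You could be reporting failure where the assay had little chance of showing success. In some donors, the agonist by itself reduces RNA release at re-stimulation, which may mask killing.

Repeat with every donor, adding vehicle and agonist-only pretreatments. Decide beforehand how large a drop from vehicle to agonist alone exceeds replicate variation. For donors crossing that threshold, describe an active-versus-control null as "inconclusive about killing." Show everyone, together and grouped this way. Discard nobody, because the evidence is too limited to say that such a drop predicts non-response.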